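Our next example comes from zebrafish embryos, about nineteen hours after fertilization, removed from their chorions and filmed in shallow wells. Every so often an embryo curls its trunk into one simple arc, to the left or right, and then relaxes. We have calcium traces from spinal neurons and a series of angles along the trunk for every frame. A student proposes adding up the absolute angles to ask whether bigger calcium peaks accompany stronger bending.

In a crawling nematode, body angles contain both a travelling wave and turns, and the two tend to trade off in strength. Add them together and a real change can disappear. That is why, with worms, we reconstruct the wave from the first two principal components of posture and measure the remainder separately.

Now ask what these embryos are doing. Each movement is a single arc that forms and relaxes. There is no ongoing undulation that could fade as the curl deepens, so nothing is available to cancel it. A stronger curl simply gives a larger sum, and the student's proposal is right.

So we add the absolute angles in each frame, subtract the resting value, and take the maximum for each curl. Using absolute values lets left and right curls count alike. We plot that against calcium peak height within each embryo, then see whether the relationship holds across embryos. We also check a calcium-insensitive fluorophore, because movement alone can alter brightness. Should the plot be flat, we report that we detected no relationship.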